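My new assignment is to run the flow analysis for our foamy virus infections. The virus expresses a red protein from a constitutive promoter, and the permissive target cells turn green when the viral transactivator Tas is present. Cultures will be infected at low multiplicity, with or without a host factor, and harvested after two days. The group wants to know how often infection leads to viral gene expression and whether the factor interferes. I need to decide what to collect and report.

My instinct is to expect most red cells to be green, but nothing in this construct ensures that. Tas has to get started from a weak internal promoter, while the red cassette can work in a silent or defective genome. I should budget for about one green cell per ten red ones. Assuming half would leave me fivefold short of events.

That figure has narrow support, so I will first run a pilot to measure the red fraction f and its green share p in each condition. Then I will acquire k/(f × p) cells for k double positives, giving a relative error near sqrt((1 − p)/k). For 400 events at f = 0.025 and p = 0.1, that means 160,000 cells. A tenfold lower share would require 1.6 million.

I will report the share beside the red titer, because a block to the internal promoter should show mainly in the share. A Tas-linked marker would move that effect into the titer and keep overlap high. Red-only cells get no claim of latency unless I can reactivate them.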